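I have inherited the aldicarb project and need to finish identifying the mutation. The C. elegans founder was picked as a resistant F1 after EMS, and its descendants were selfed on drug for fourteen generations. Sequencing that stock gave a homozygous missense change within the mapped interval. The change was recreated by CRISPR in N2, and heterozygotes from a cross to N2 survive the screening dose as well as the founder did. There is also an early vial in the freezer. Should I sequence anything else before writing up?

I should write this up as a single dominant allele, using the sequence already in hand. The early vial can stay frozen.

I would thaw it if the founder's survival were still unexplained. An animal selected in the F1 can carry two recessive loss-of-function mutations that give resistance together as heterozygotes. Once one becomes homozygous and protects by itself, the other is dispensable, and it tends to vanish if its homozygotes cannot reproduce. Fourteen generations would allow plenty of time for that. The warning would be a recreated allele that protected homozygotes but left heterozygotes sensitive, and I would then need the heterozygous calls from the earliest stock.

Our edited heterozygotes, however, match the founder at the screening dose. They have one copy of the change in a background that never saw EMS, so that copy accounts for the original survival. There is nothing left for a second mutation to explain.

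I will assemble the mapping, the variant call and the survival data for the edited animals, and start the draft.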